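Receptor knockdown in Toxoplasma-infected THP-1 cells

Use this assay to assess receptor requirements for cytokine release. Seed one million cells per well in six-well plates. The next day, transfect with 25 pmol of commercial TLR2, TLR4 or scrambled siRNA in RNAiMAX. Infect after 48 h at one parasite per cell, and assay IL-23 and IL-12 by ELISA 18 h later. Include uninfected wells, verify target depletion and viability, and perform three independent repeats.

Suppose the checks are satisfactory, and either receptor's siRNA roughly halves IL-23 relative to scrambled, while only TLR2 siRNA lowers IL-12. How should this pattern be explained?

In roughly 2 mL of medium, 25 pmol of siRNA gives about 12 nM, or around ten million duplexes per seeded cell. Only hundreds to thousands need reach the cytoplasm, so supply is ample at a dose that limits nonspecific effects. Fading knockdown is also a small concern: the assay ends 66 h after transfection, after roughly one or two doublings, whereas silencing usually lasts four days or more and depletion was verified.

Cross-silencing could misassign an effect, but TLR2 and TLR4 share too little nucleotide sequence for efficient cleavage by each other's siRNAs to be likely. Moreover, if TLR4 siRNA halved IL-23 by depleting TLR2, IL-12 should also fall, and it does not. The reverse, TLR2 siRNA depleting TLR4, would need an improbably strong off-target effect and would not explain the IL-12 decrease.

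The pattern is best explained by differential receptor use: both TLR2 and TLR4 contribute to Toxoplasma-induced IL-23, whereas IL-12 depends on TLR2, with no detectable TLR4 requirement. This is plausible because the cytokines share p40 but have separately regulated partners, p19 and p35. The remaining IL-23 can reflect the other receptor, residual target protein or other sensors, so the two halvings need not be additive.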